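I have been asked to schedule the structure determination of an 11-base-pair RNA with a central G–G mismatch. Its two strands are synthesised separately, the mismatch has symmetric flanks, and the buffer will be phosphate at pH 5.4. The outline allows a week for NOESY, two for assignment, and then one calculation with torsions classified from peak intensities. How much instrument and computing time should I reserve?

The whole timetable assumes that each intensity reports on one fixed geometry. When nuclei move between environments at a rate comparable to their frequency difference, their signals spread out, and even a short contact can sink towards the noise.

Here the likely movers are the two guanines, which often alternate between syn–anti and anti–syn. The strong H1′–H8 peak that should identify syn could fade, and I would classify both as anti. If I also took two upfield iminos for two hydrogen bonds, I would spend the computing allocation refining the wrong pair.

I should budget for an exchanging Hoogsteen pair, which explains both observations with one imino bonded and the other exposed. That means ordering an extra strand now, with N1-methylguanosine at the mismatch to hold one orientation. I will book aromatic carbon–proton correlations to look for a syn C8 about 4 ppm downfield of helical anti values, plus a confirming NOESY. I also need imino spectra of both duplexes, since the syn imino should vanish on methylation while the others barely move. Computing comes after those checks, with a separate run reserved for each orientation.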